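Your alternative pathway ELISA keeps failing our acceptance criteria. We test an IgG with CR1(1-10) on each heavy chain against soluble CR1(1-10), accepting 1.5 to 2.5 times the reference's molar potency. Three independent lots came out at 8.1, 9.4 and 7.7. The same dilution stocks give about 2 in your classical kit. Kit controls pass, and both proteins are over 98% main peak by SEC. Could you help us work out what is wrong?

Most likely nothing is wrong with the kit or your protein, and the acceptance range doesn't suit this pathway. A range of 1.5 to 2.5 assumes that the two CR1 arms act independently. The alternative pathway deposits dense clusters of C3b, which a bivalent molecule can probably bind with both arms, so roughly eightfold is reasonable. Classical convertases are built on C4b and appear to benefit much less, so about 2 is expected there.

Your three lots agree closely, the classical result argues against a concentration error, and SEC makes aggregation unlikely. The remaining possibilities are nonparallel curves or a reference that has selectively lost C3b binding.

First, check your existing curves for comparable slopes and plateaus, since a single potency ratio is unreliable without them. Then run the fusion, a fresh reference lot, the parent IgG and, ideally, a one-armed fusion on one plate. Avidity predicts that the one-armed version will behave much like soluble CR1 and the IgG will be inactive. If the fresh reference brings the ratio to 2, replace the old one. Rabbit erythrocyte lysis in Mg-EGTA offers an independent check.

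Set separate limits for each pathway, since your current range could pass a clipped lot that has lost bivalency. With CR1 on the heavy chain C-termini, about 4 to 15 for alternative and 1 to 3 for classical are reasonable provisional choices.

For release testing, qualify a well-characterized fusion lot as your reference and set limits from precision data, through your change control process. Keep soluble CR1 as a system control, and hold serum lot and dilution constant, since both can shift the ratio.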